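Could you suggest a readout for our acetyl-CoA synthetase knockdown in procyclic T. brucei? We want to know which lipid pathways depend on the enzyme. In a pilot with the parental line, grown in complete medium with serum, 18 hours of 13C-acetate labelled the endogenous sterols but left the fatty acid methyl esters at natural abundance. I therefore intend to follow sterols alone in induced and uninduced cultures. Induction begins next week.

Keep fatty acids in the experiment. They can receive about as much acetate as sterols, but their much larger, partly scavenged pool probably dilutes 13C into background. You could miss a knockdown effect entirely.

Divide an independent estimate of incorporated tracer carbon by pool carbon. If that approaches control scatter, label both cultures with [1-14C]acetate in identical medium. Transesterify the lipids, separate the classes by thin-layer chromatography, and divide each band's dpm by medium dpm per nmol acetate, hours and cell number. Confirm fatty acid labelling in uninduced cells first, because evidence across strains is thin.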